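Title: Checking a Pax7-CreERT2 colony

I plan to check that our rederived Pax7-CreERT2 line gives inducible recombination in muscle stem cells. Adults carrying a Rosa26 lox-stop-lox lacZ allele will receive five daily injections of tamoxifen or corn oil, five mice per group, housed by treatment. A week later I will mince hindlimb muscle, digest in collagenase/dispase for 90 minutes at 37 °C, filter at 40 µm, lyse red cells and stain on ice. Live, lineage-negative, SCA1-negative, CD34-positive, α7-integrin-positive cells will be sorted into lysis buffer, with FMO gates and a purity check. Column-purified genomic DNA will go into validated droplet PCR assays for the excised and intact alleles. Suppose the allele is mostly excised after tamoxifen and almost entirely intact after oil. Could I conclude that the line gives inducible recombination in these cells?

The step I examine first is the warm digestion, since ninety minutes at 37 °C does more than free the cells. It begins activating muscle stem cells, induces stress genes and can lower Pax7 expression. That would distort an RNA measurement, but your readout is a permanent DNA deletion, which activation cannot reverse. If stress let CreERT2 enter the nucleus without its ligand, the oil group would show excision too. Residual tamoxifen might allow a little more recombination in the tube, but that would still be drug dependent, and probably trivial after days of exposure in the animal.

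The proteases can also trim surface markers, including CD34, and red cell lysis can cost some viable cells. I would expect those effects to reduce yield without selecting for either allele. Contaminating cells that lack Pax7 would contribute intact copies, lowering apparent excision, and the FMO gates and purity check limit that concern. Tamoxifen and Cre activity can stress cells, but I see no plausible way for selective survival to turn a rare, spontaneously recombined population into the majority within roughly twelve days in uninjured muscle.

Corn oil can cause local inflammation, but both groups receive it, and it does not activate CreERT2. Tamoxifen can pass between animals through bedding and grooming, which housing by treatment addresses. Native beta-galactosidase could confuse a lacZ stain, but you are counting alleles directly. Column purification shears DNA and may carry over inhibitors, yet short droplet PCR targets tolerate shearing, and the assays are validated. The oil samples would also demonstrate that the intact allele survives extraction and is detectable, while the excised assay gives positive evidence of the deletion.

I would go ahead as planned. Given mostly excised alleles after tamoxifen and almost entirely intact alleles after oil, I would be highly confident that the line gives inducible recombination at this reporter in muscle stem cells, with little risk that the preparation created the difference.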